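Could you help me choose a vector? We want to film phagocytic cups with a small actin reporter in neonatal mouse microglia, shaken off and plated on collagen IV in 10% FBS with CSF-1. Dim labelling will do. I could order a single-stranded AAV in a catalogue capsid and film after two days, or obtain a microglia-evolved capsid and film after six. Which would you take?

The case for your second option rests on what is said of the cell type as a whole. Statements like that pool different tools and growth conditions, and a particular combination may behave quite unlike the rest.

Here the received view is that microglia resist AAV and that single-stranded genomes take most of a week to express. But permissiveness depends on the capsid and on the cells' setting. For neonatal cells in serum, you could be paying for a special reagent and tripling the wait needlessly.

I would take the first option, provided that the capsid is AAV-DJ. With a CBh promoter, it can give low, uniform expression in these cultures within two days, without a detectable rise in inflammatory markers. Why it does so is unknown. The support comes from one laboratory and results elsewhere are mixed, so try it on a few dishes first.

Use 5 × 10^4 genomes per cell, which for 80,000 cells is 4 µL of a stock at 10^12 genomes/mL, and include doses threefold lower and higher. After two days, count fluorescent cells and keep the lowest dose that shows cups clearly. Compare Nos2, Ptgs2 and Il1b in virus-only and untreated cells, with LPS as a positive control, and finish filming within four days of plating.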